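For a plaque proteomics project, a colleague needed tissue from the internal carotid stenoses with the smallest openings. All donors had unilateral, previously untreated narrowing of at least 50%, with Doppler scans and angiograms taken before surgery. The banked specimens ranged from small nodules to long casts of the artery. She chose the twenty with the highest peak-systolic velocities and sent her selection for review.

Choosing the fastest jets is customary, but it favours long plaques, because beyond roughly 7 mm, greater length brings higher velocity at equal lumen area. She could end up studying proteins associated with plaque extent.

She should measure each narrowing's full angiographic length L in mm and reselect using area = 0.31 × L/(PSV − 2.02). This gives approximate mm², provided peak-systolic velocity (PSV) is well above 2.02 m/s. Not every laboratory finds this relationship, so she should verify it against densitometric areas before thawing tissue.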